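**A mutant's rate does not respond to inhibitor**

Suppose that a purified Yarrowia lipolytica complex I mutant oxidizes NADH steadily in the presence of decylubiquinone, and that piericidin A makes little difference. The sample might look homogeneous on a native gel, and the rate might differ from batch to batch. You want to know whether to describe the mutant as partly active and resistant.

**Likely cause:** The alternative dehydrogenase NDH2 can co-purify through nickel-affinity and size-exclusion chromatography, in amounts that vary widely. It oxidizes NADH and is largely insensitive to piericidin, making inactive complex I look active and resistant. Neither a homogeneous native gel nor the absence of its roughly 60 kDa band on SDS-PAGE excludes it.

**Remedy:** Switch to deamino-NADH (dNADH), even for purified enzyme. Complex I accepts it and NDH2 uses it poorly, so the false rate largely disappears. Assay mutant and wild type with 200 µM dNADH and 200 µM decylubiquinone, with and without 1 µM piericidin A. Follow 340 minus 380 nm (ε = 4.81 mM⁻¹ cm⁻¹), and take inhibited wild type as the background.

**Decision:** An insensitive rate that persists above this background calls for investigating true resistance or flavin-site side reactions. The expected result with carryover is that an inactive mutant falls to background. In that case, attribute the NADH rate to NDH2, drop the resistance claim and report no detectable quinone reductase activity.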